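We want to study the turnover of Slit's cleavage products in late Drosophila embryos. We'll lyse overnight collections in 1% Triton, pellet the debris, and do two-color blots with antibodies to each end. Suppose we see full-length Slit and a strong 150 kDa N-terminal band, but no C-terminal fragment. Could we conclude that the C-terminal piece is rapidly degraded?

Best answer: You would be equating absence from an extract with absence from the animal. A piece that resists solubilization gives the same blank as one that has been destroyed, and recovering its partner says nothing about its own recovery. Your N-terminal band would indicate cleavage, but the other product might be sitting in the debris while you assign it a short lifetime.

So no, that blot would establish neither degradation nor the extent of cutting. This fragment behaves differently in different labs, and the cause is unknown. Some see it clearly near 80 kDa without collagenase, whereas it can also be elusive until digestion reveals it near 40 kDa.

Check your own material at both sizes, then extract the debris in hot SDS. Also dissociate about 75 embryos in 500 µL of M3 and blot the medium. Incubate the washed cells in 20 µL of PBS for 20 minutes at room temperature, with or without 2 µL of 10 mg/mL type VII collagenase, and blot supernatants and pellets. Once you have confirmed that the enzyme doesn't generate it from soluble full-length Slit, report a digestion-dependent band as consistent with matrix retention, though it wouldn't exclude some degradation too.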